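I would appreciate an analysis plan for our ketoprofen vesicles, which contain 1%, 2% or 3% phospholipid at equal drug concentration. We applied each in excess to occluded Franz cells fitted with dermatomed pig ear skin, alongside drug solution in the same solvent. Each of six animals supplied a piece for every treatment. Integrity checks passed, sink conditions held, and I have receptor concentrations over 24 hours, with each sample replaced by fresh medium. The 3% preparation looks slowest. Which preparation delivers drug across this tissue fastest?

Your cells contain skin, and passage across that skin is what you want to measure. A slow, lipid-rich preparation needs a second look when a synthetic filter is serving as a supposedly neutral support in a release test. Vesicles may associate with the filter and mimic sustained release, so filter materials must then be compared for every formulation. You have no such filter. Any interaction between vesicles and tissue is part of the delivery you are studying, so the ordinary permeation analysis applies.

1. Convert each cell's readings to cumulative amount per area with Q = (CV + vS)/A. C is the latest concentration, V the receptor volume, v the volume withdrawn, S the total of all previous concentrations and A the exposed skin area.

2. Plot Q against time for each cell and find the late, straight region. Use time itself on the horizontal axis, as is usual for steady permeation from an excess dose.

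3. Fit that region. Its slope is the steady-state flux, and its intercept on the time axis is the lag. If a curve never straightens, report the amount permeated at 24 hours without claiming a steady flux.

4. Compare fluxes with treatment as a factor and animal as a block, since every animal contributed to every treatment. Take logarithms if the scatter grows with the mean.

5. Report pairwise differences or ratios with confidence intervals, adjusted for multiple comparisons. Also divide each preparation's flux by the solution flux from the same animal to show what the vesicles contribute.

6. Choose the preparation with the highest flux, or report a tie if the data cannot separate the leaders.

If the 3% preparation remains clearly slowest, accept that finding. Describe it as permeation through pig ear skin under your dosing conditions, since release from the vesicles is a separate property and may follow a different order.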